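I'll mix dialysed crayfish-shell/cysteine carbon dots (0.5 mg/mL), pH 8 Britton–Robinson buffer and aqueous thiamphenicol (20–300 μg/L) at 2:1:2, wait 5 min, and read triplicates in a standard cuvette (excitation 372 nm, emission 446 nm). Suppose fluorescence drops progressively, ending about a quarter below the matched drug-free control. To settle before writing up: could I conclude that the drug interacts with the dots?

If my conclusion turned out wrong, something must have dimmed the signal without involving the dots. A drug-free control cannot reveal light absorbed by the drug, so I should size up that inner filter effect. After mixing, my highest concentration is 120 μg/L, about 0.34 μM. Losing a quarter of the signal in a standard cuvette requires added absorbances at 372 and 446 nm totalling roughly 0.25. Even a generous absorption coefficient of 10,000 per molar per centimetre gives only about 0.003, and thiamphenicol absorbs essentially nothing at either wavelength, since its bands lie below about 300 nm. The dots' own absorption is the same in every cuvette.

Could the addition change the medium instead? A submicromolar, neutral drug in water cannot appreciably shift this buffer, and the fixed mixing ratio keeps dilution equal. Neither offers a credible route to a progressive 25% loss.

I could therefore reasonably conclude that thiamphenicol interacts with the dots' emitting species and quenches their fluorescence under these conditions. I would stop short of naming a binding site or mechanism. Simple collisions are far too infrequent at this concentration, which points towards association, but I would want lifetime and absorption measurements before claiming static quenching or electron transfer.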